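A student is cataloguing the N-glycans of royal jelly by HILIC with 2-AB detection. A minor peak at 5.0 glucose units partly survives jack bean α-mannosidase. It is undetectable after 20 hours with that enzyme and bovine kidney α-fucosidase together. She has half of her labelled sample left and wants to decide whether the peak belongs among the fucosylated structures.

Question 1. Does the disappearance demonstrate fucose?

No. This fucosidase may contain up to about 0.2% β-N-acetylglucosaminidase, which could remove a terminal GlcNAc and allow mannosidase to degrade a fucose-free glycan.

Question 2. Which digest should she run next?

She should treat one aliquot with β-N-acetylglucosaminidase alone, beside an undigested control. Movement to about 4.3 glucose units supports terminal GlcNAc.

Question 3. What would justify listing it as fucosylated?

Its mass must fit a composition containing fucose, which adds 146.06 Da, compared with 203.08 Da for GlcNAc. Until then, she should leave it unassigned.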